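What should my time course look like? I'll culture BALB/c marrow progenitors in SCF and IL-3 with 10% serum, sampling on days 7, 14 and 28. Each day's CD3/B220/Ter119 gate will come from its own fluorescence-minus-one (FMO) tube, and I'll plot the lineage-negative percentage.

Best answer: Your baseline contains no stand-in for the reagent, so anything a similar substance would do gets scored as specific. Likewise, an overexpressed protein can seem to control flies' day/night activity until unrelated proteins prove to shift it too, possibly through expression burden.

For you, any antibody that sticks will be read as a lineage marker. Expect an exaggerated decline that could be mistaken for lymphoid or erythroid differentiation.

Mast cells, which may be absent on day 7 and dominant by day 28, bind antibodies nonspecifically and form a dim smear above the FMO boundary. At each age, gate above that smear using your full panel with isotype controls substituted for the lineage antibodies, matching dye and concentration. Pretreat all tubes with titrated heparin plus Fc block to reduce it.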